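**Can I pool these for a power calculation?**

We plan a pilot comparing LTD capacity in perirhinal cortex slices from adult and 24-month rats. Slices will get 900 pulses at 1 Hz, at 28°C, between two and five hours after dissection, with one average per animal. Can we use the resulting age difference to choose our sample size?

**Best answer**

Pseudoreplication is the usual objection, but averaging per animal settles that.

My concern is that testing ends before you know whether the impaired group has finished becoming responsive. Latecomers then count as failures. Some mutant mice, for example, seem beyond help from an implantation signal simply because their uteri are ready a day after it is normally given. If your aged slices lag similarly, you will inflate the effect and order too few rats.

In CA1, this LTD takes hours to emerge after slicing, and an early age deficit largely disappears even between time-matched groups. Cortex may differ, so check. Extend the pilot to about eight hours and plot each age against dissection-to-train time. Take 5–7 hours as your candidate window, confirm that both groups have levelled off, and calculate power from those recordings alone.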